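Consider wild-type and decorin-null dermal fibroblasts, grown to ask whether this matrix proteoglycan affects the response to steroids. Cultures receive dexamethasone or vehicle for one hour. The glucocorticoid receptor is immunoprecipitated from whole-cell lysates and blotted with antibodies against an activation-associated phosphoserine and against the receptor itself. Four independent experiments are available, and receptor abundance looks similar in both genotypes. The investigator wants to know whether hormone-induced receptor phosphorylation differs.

Divide each phosphoserine signal by the receptor signal from the same precipitate, using exposures within the linear range. Subtract the matching vehicle ratio, express the result relative to wild type within each experiment, and summarize the four values with their uncertainty. This ordinary ratio answers the question.

More work is needed when a ligand cannot cross the plasma membrane. Losing a matrix protein can alter the share of a receptor displayed on the surface while leaving its total unchanged. A whole-cell ratio then mixes the number of reachable receptors with how strongly each responds, and surface receptor must be measured in parallel unstimulated dishes to separate the two.

Dexamethasone, however, passes through the membrane, and the glucocorticoid receptor binds it in the cytoplasm before moving to the nucleus. Access does not depend on delivery of the receptor to the surface, so dividing by a surface measurement would have no useful meaning. Make sure that the lysis recovers nuclear as well as cytoplasmic receptor, and report phospho/total as usual.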